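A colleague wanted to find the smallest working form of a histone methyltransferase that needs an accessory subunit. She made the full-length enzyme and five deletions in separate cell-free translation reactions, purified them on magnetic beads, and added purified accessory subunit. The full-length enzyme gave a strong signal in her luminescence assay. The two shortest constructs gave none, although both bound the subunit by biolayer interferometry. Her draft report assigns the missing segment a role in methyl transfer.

That assignment is premature. A partner can act as a chaperone by covering an aggregation-prone surface. Intact enzyme may recover from being made alone, while a deletion may need protection from the moment of synthesis. It can then bind yet remain inactive, so neither of her controls settles the question.

She should translate every construct, especially the inactive deletions, together with the accessory subunit. She should capture each complex through a tag on the enzyme's unaltered end, remove aggregates by gel filtration, and quantify both proteins on a calibrated gel. Assays need equal enzyme, with extra subunit added until rates plateau. Subunit alone and a co-translated catalytically dead mutant will reveal background activity. She should repeat the mixing experiment alongside, dividing each rate by that of full-length enzyme prepared the same way.

Activity only after co-translation means the segment is unnecessary for catalysis and probably helps assembly. Failure both ways suggests a real requirement, provided an unaggregated complex formed. Evidence for such rescue is limited, so she must test each deletion.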